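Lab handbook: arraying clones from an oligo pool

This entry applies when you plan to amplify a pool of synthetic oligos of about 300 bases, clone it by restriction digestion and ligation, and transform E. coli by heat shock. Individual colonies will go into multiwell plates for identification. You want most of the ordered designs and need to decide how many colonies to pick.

Set the pick number by sequencing the plated transformants. Cloning distorts even balanced, equal-length pools, so amplicon forecasts overstate recovery by around ten percentage points to almost half the pool. That range rules out a standard correction.

1. Scrape far more colonies than you will pick, so that rare designs are sampled. Save other plates from that transformation, since the forecast applies to it.
2. Sequence the scraped plasmids and the amplicon with minimal further PCR, to limit added bias.
3. Simulate picking from each at equal read depth, for a fair comparison. Score undetected designs as missing, and discount mutant and mixed clones. The result is approximate because colony size and plasmid yield affect reads, and it does not reveal why any skew arose.
4. If the colony forecast reaches your target, pick that many.
5. If only the amplicon forecast does, reclone, because extra picks find few severely depleted designs. Neither available rescue is proven. First combine several fresh ligations and transformations, aiming for far more independent transformants than picks, and recheck. If that falls short, resynthesize the depleted designs as a smaller pool.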